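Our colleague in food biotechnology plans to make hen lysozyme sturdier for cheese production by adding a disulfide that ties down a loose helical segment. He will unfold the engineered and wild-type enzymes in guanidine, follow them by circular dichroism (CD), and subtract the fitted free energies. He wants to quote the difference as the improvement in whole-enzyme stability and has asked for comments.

A CD unfolding curve mainly tracks helix loss, so its two-state fit gives global stability only if helices and core unfold together. Anchoring a loose helix is a reason to check. In insulin glargine anchored by a diselenide, the fit predicts around fivefold slower core hydrogen exchange, but the best-protected amide scarcely responds. An inflated fit and exchange through partial openings are both candidate explanations. The discrepancy is established only for that modification, so for lysozyme I recommend the following as an untested precaution.

First, look for independent probes of core and helix confirming two-state unfolding of both enzymes in guanidine. With that evidence, the original plan is sufficient.

Otherwise, add NMR hydrogen exchange. The essential requirement is that both enzymes go through both measurements at the same buffer composition, pH and temperature, with self-association minimized. Transfer each into D2O, record successive spectra, and fit the decay of the same highly protected core amides to obtain rates, k.

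Next, calculate the observed slowing, k(wild type)/k(engineered), and the predicted slowing, exp(ΔΔG/RT), where ΔΔG is the CD stability gain. If they match within error, keep the CD result. If the observed slowing is far smaller, neither result can yet be called the global gain, and the comparison does not tell him why they differ.

Should he need a single figure, he can repeat exchange at increasing guanidine concentrations, reaching the foot of the unfolding transition. He must watch for dimers and verify EX2 behavior, meaning that rates report opening equilibria. Slowing that grows toward the prediction supports CD. He should prefer exchange only if the ratio stays close to one even as the enzyme starts to unfold.

I would approve the plan with these additions, and have him quote RT ln(observed slowing) alongside the CD gain for as long as they disagree.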